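Beta-8 integrin detectably pulls down neuropilin 1 from neighbouring cultured cells only when its own cell is given neuropilin 1 too. Mixing cells that each make just one protein misses the interaction, however often it is repeated. What I take from this is that reducing a system to its apparent essentials can remove something that binding requires.

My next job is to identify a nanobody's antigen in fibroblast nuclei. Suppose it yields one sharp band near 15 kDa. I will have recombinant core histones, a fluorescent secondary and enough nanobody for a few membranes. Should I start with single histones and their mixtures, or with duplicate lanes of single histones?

The singles are my one-protein cells, and a mixed lane puts the possible helper back. If a partner is needed, duplicates would merely make me confident in a false negative. The match is loose, though, since my helper would be a different protein and would have to land on the same patch of membrane.

I'll take the first option. I can't infer a one-polypeptide epitope from that band, because a nanobody can produce it while binding only H2A–H2B, probably reassociated after transfer. I'll load the singles, both natural pairs and all four, at 0.5 µg per histone. I'll keep the original gel conditions, since better separation might part the partners. Any pair-only signal then gets an overlay, comparing soluble partner with buffer on single-histone strips, and an ELISA comparing subunits with complexes.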